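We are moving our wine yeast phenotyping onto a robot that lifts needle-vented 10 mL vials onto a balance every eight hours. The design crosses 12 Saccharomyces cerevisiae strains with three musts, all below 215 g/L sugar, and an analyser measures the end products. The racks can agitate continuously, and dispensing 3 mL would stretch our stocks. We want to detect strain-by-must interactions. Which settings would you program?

Program a 5 mL dispense and disable agitation. No other tested setting repeats as well, and interactions are easily lost in replicate noise. Continuous mixing increases that noise, probably through oxygen entry, which automated weighing cannot correct.

An agitated 5 mL fill typically yields less acetic acid. An agitated 3 mL fill yields far more acetic acid and acetaldehyde than wine contains, although the robot's averaged CO2 traces may overlay those of larger shaken fermenters.

Pitch 2 × 10⁶ viable cells/mL into sterile-filtered must, use tight caps with 26G vents, and set 24 °C. Compare analyser results only for vials below 1.5 g/L sugar.

Experience elsewhere is mixed, so test this while commissioning the robot. Load four strains in six replicates under each candidate setting. Calculate 100 × SD / mean per strain and trait, average over strains, and sum separately for kinetics and metabolites. Adopt the setting with the smallest sums, checking that acetaldehyde is around 20–80 mg/L and acetic acid around 0.2–0.6 g/L.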